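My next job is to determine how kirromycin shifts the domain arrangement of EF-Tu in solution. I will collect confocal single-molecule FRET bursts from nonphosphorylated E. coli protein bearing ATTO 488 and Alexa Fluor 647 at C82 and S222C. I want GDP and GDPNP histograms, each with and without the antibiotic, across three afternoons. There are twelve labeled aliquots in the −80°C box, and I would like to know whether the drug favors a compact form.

I should label a fresh batch, leave it unfrozen, and split it between the drug and vehicle samples. Simply opening a tube per condition is risky. A freeze and thaw can add a population at about 0.9 to 1 in FRET efficiency, unpredictably and even after flash-freezing in glycerol. That is known only anecdotally, with no settled cause, but one affected tube could convince me that kirromycin closes the protein.

My first measurement will be GDP without drug. I expect a reproducible, mostly open histogram with no distinct population above about 0.9. GDPNP would be a poor check because it favors real closing.

I will incubate 0.5 to 1 μM protein with 10 mM nucleotide for two hours at 37°C, then dilute to 50 to 100 pM in 1 mM nucleotide. Measuring straight away may inflate the closed share, although that too is an informal observation.

The twelve aliquots will be backups. I will use one only if its drug-free GDP histogram matches my fresh reference, and label again if its high-FRET fraction is larger.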